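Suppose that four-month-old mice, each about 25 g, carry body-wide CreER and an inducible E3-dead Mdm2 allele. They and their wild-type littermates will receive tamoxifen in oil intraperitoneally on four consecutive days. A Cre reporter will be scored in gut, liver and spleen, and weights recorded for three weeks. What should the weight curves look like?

Patchy induction is the familiar worry, but the reporter will show whether it has occurred. Less obvious is that the method of creating the mutant also challenges it. When a mutation lowers the threshold for a damage response, a normally trivial procedure may cross that threshold, and will do so in the mutants only.

In this case p53 accumulates, and the challenge is probably the pool of oil beside the intestine. Expect fairly steady littermate curves, while the mutants may develop diarrhea and lose weight to humane endpoints. The gap invites the false conclusion that the genotype is itself fatal.

The curves depend on the route. On the limited evidence available, mutants given the same doses subcutaneously keep essentially normal weight and gut structure, and recombine about as well. With that route approved, inject under the skin of the back, giving 3 mg on the first day and 2 mg on each of the next three. Try a few animals first, weigh them daily, and check gut histology, the reporter and p53 accumulation at days 5 and 10.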